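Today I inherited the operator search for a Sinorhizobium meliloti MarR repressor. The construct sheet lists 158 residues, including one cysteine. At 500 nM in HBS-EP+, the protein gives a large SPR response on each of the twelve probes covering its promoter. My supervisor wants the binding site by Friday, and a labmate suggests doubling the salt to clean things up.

I should rule out oxidation first. Without reductant, a single cysteine can link dimers, and their extra mass may swamp the operator's signal. Salt will not break disulfides, and neither will dilution or competitor. I will reduce an aliquot beforehand and repeat the run, changing only the running and dilution buffers to contain fresh 1 mM DTT. If binding narrows to a few probes, I will map those. Support for this explanation is slim, so if the pattern persists, I will turn to charge effects, aggregation and surface binding.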